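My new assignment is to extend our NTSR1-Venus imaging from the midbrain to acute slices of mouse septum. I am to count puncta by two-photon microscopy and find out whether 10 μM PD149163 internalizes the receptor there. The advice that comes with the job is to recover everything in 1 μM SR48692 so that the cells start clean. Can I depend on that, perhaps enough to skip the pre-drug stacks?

No, I can't. In midbrain slices, puncta are present before agonist and remain in the antagonist. What is known is that the pretreatment still allows a clear response: 10 μM PD149163 drives new puncta in nigral and ventral tegmental somata and processes despite carryover. It has not been established that this is any better than recovering slices normally.

So the pre-drug stacks stay. Without them I could mistake whatever septal neurons already contain for internalization. The antagonist is a reasonable thing to try first, but in a new region I'll let a pilot decide.

1. I'll cut 250 μm slices and let them rest in cutting solution at 33 °C for 30 minutes.

2. I'll divide each mouse's slices between two holding chambers of cutting solution, matching anatomical levels. One chamber will contain 1 μM SR48692, and slices will stay there until their turn on the microscope.

3. Each slice will get a baseline stack in drug-free imaging solution.

4. Both groups will receive 10 μM PD149163, followed by stacks at 15-minute intervals for an hour. I'll reserve slices from both chambers to image without agonist. Midbrain counts exceed controls in about half an hour, which gives me a rough guide to timing.

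5. Between slices, I'll flush anything exposed to antagonist with 70% ethanol and then water, and swap out anything exposed to agonist.

6. I'll have the files coded, count vesicle-sized puncta, and subtract each slice's own baseline. Within each animal, I'll compare starting count, size of increase and speed of increase, since lingering antagonist could delay the onset.

If pretreated slices consistently respond more, or start lower and respond just as promptly and strongly, SR48692 goes into the septal protocol. If neither happens, I'll run the project with our normal recovery.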